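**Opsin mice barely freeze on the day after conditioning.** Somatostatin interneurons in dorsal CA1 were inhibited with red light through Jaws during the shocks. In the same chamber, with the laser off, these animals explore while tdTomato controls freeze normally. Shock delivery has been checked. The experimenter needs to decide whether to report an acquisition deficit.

**Possible cause.** A memory may exist but require the same inhibition for retrieval. Laser-off testing cannot separate this from failed acquisition.

**Action.** Silence the cells again.

1. Test about 24 hours after training, without shocks, in both the conditioning chamber and a distinctly new one. Counterbalance their order. Somatostatin silencing can act in a new chamber, but some manipulations may need the original.
2. Apply two minutes OFF, three ON, and two OFF, matching the training fibers, wavelength, and power.
3. Compute ON minus first OFF percent freezing, and compare with identically treated tdTomato mice.
4. Add opsin mice shocked without light to exclude direct effects.
5. In future cohorts, schedule these sessions before natural recall, or counterbalance.

**Interpretation.** A reversible, pairing-dependent increase in either chamber shows stored fear that natural cues retrieve poorly. Low freezing everywhere, with silencing verified, fits impaired formation or consolidation but does not prove it. The effect has not been consistent across laboratories, so confirm it on your rig.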